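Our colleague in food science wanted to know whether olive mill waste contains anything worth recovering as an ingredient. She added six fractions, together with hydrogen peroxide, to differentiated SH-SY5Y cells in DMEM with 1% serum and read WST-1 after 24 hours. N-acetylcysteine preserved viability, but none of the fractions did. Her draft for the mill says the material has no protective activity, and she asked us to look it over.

Sending that verdict would blame the material for what may be a property of the assay. DMEM with 1% serum can hide protection that appears in Neurobasal-based medium, even without pretreatment. N-acetylcysteine works in both, so her control cannot exclude this. She should repeat the work with medium as a factor.

1. Differentiate the cells for six days with 10 µM retinoic acid.
2. One day before dosing, move half into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Give the rest high-glucose DMEM with 1% serum. This step matters most, and if material is scarce, Neurobasal comes first.
3. Titrate peroxide in each medium, since one dose may cause about twice the viability loss in Neurobasal. Include doses giving equal injury, because heavier damage leaves more room for rescue.
4. Check each fraction alone for toxicity in every medium and differentiation state used.
5. Apply closely spaced dilutions together with peroxide for 24 hours, as protective windows can be narrow. Include 1 mM N-acetylcysteine and the medium-sensitive reference, 5 µM carnosic acid.
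6. Read WST-1 and LDH, with cell-free wells to detect interference from the extracts.
7. Within each medium, calculate percent protection as 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone). Give confidence intervals and test the fraction-by-medium interaction.

Should carnosic acid fail in Neurobasal, she must check its stock and the injury level before believing other negatives. For now, her draft should say "no protection detected in this medium at this injury level."

The medium effect is unexplained and rests on one compound from one laboratory, so her fractions may fail in both. Any rescue would apply only to these cells, this medium and peroxide, and would not establish a dietary benefit.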